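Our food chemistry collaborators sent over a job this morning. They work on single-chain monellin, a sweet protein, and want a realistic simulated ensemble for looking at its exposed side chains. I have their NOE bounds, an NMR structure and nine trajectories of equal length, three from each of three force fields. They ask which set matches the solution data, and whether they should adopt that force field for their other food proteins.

These files can only answer the first question. Their sample contained many conformations at once, so demanding that each trajectory satisfy every bound would overcount violations. I need one ensemble per force field.

For each proton pair I'll take R = [(r₁^−p + r₂^−p + r₃^−p)/3]^(−1/p), averaging within runs by the same power. I don't know the tumbling time, so I'll try both 3 and 6. My score is the summed excess of R above the bounds, divided by the full restraint count. I must ask whether pseudoatom corrections are already included.

Next I'll sort the violations. A pile-up on one aromatic ring would send me back to the assignments. Any defensible change goes into all three analyses, and I'll show both versions.

I also want hydrogen bonds, surface areas, compactness and RMSD per run, and to see whether the order survives dropping each replicate.

As for their other proteins, monellin's error bars say nothing about them. That would take dozens of proteins and a mixed-effects model with protein random, and the metrics might still conflict.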